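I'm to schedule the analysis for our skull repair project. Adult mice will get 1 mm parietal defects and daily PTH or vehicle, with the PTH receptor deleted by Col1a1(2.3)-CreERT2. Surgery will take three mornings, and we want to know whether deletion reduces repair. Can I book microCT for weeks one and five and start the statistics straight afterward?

One volume will cover three growth sites, and a sum can bury a change if most of its contributors carry on normally. That is probably why kinase activation at a neuron's membrane can barely register in a blot of the whole cell.

For that to trouble me, a major site would have to escape. With SMA-CreERT2 one does, since the dural surface supplies about 60% of new bone and is hardly targeted. I would then need time to trace each surface.

But ours is the broad osteoblast driver. Deleting this receptor with it lowers outer, edge and dural bone, and microCT picks that up. I'll book the two scans and put the statistics directly after them.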